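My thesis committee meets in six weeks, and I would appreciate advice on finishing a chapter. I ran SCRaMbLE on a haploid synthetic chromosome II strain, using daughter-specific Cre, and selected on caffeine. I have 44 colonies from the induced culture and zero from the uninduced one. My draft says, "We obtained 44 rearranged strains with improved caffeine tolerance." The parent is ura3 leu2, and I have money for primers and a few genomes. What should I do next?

Change "rearranged strains" to "candidates" until you have genotypes. Your zero establishes that the treatment was needed for growth, but leaves open what grew. Recombination often harms cells, while mother cells in your system can avoid it altogether. Unrearranged cells can appear on stress plates only after induction, for reasons still unknown. Be prepared for fewer than half to be rearranged, though this guide is too thinly supported to replace your own measurement.

Start with a random subset and amplify across loxPsym sites, since inversions escape simple presence tests. Spend your genome money on PCR negatives, looking at both coverage and split reads. If p is the share positive by PCR and q is the share of sequenced negatives with rearrangements, give the committee p + (1 − p)q, the raw counts and the uncertainty.

Meanwhile, add a wild-type loxP cassette that switches from URA3 to LEU2 expression upon inversion. Repeat the induction and plate on caffeine without leucine. Expect fewer, better candidates, and genotype those too. Attribute tolerance to a change only after backcrossing and recreating it.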